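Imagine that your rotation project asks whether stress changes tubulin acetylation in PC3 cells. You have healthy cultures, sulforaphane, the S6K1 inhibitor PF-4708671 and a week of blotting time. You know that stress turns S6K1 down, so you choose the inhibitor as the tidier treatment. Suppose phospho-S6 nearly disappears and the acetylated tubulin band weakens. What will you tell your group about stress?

Those bands arise because this drug, in unstressed PC3 cells, suppresses S6 phosphorylation and lowers tubulin acetylation, the latter with dose and time. Probe S6K1 at Thr389 and you will find its phosphorylation has gone up. Don't throw out the stock! Phospho-S6 is how you judge inhibition.

Now consider mouse fibroblasts under sulforaphane stress. Phospho-S6 goes down there too, but Thr389 phosphorylation goes down and acetylation goes up. The same kinase is quiet, and the outcome is reversed. So far, then, you can tell your group only about a drug. You can't even say that you removed catalysis and nothing else, because you also changed the kinase's phosphorylation.

How should you spend the week? Try the sulforaphane first. Before letting the inhibitor replace it, treat sister cultures with each, alongside their own controls. Start the inhibitor at 10 µM for 3 hours and tune it. Blot for phospho-S6 and for acetylated and total tubulin. If phospho-S6 falls in both while acetylation parts ways, drop the substitution and present them as two different perturbations.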